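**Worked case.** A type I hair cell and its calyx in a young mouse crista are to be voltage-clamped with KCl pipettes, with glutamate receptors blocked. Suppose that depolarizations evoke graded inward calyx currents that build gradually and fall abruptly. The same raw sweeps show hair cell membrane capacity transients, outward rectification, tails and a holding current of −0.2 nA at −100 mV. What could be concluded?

**Solution.** Ordinary glutamatergic transmission is the first alternative to come to mind, but its receptors are blocked.

The arrangement also resembles those in which a stimulator bypasses the sender and acts on the receiver directly. An unsealed hair cell pipette can imitate transmission in this way, probably by ejecting K+ onto the calyx. That requires a lost seal, which leaves an electrode behaving as a plain resistor of around 10 MΩ.

Here, 100 mV divided by 0.2 nA gives 500 MΩ. Membrane capacitance and voltage-gated currents are present in the very sweeps that contain the response, which is the evidence needed to show that the pipette is clamping a cell. The unequal onset and offset in the calyx agree. The usual reading therefore stands, and the currents should be measured and reported as nonquantal transmission.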